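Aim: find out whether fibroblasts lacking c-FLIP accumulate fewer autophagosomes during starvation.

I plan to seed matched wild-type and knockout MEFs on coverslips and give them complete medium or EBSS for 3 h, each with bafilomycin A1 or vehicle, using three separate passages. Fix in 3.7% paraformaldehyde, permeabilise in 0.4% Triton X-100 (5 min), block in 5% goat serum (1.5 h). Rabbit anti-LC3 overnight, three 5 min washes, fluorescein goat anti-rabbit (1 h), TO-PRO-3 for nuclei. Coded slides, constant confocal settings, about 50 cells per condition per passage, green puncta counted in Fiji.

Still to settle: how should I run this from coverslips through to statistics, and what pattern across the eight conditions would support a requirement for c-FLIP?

Fiji will count any sufficiently bright green spot, including secondary antibody aggregates or autofluorescent granules. To mislead me, these would have to rival LC3 puncta in brightness and number, and vary with both genotype and treatment. That is unlikely here. Autofluorescence in healthy MEFs is usually dim, goat serum suits the goat secondary, and stray antibody should affect all coverslips alike, largely cancelling when I subtract vehicle from bafilomycin counts. The staining plan can stand.

For each passage, seed both lines to reach about 60–70% confluence and run all eight conditions together. Rinse twice before adding EBSS, and give about 100 nM bafilomycin or matched DMSO for the 3 h. Stain with shared antibody mixes. Set the confocal so that starved, bafilomycin-treated wild-type cells do not saturate, then choose fields on coded slides using the nuclear channel. Collect identical z-stacks and apply one threshold and size range throughout, recording puncta per cell and total punctate area in case crowded spots merge.

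Average the 50 cells to give one value per condition per passage, so n = 3. Calculate flux as bafilomycin minus vehicle for each genotype and medium. Analyse flux by two-way ANOVA with passage as a block, taking the genotype-by-medium interaction as the main test. Plot each passage and report the effect with its confidence interval.

Wild-type cells should have few puncta when fed, more with either starvation or bafilomycin, and the most with both. A requirement for c-FLIP would be supported if starvation raises flux clearly in wild type but much less in the knockout, with the widest gap in EBSS plus bafilomycin. Similar fed values would make the defect specific to starvation. High knockout counts in vehicle that barely rise with bafilomycin would instead indicate impaired clearance.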